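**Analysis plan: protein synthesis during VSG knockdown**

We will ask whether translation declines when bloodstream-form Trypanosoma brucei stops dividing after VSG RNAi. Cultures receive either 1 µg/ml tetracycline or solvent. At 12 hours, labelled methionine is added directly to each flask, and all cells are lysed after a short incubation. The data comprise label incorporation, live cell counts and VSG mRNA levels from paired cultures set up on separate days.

**Induction conditions.** Inducer excess matters when the outcome is recovery after washout, since residual drug could extend the knockdown. Such designs call for doxycycline titrated from around 300 pg/ml to the lowest dose giving complete arrest. Here, every induced cell is lysed while still in tetracycline. We will therefore retain the standard dose and analyse the cultures as an ordinary knockdown.

**Quality checks.** We will confirm that VSG mRNA fell and growth slowed in induced flasks, and that solvent controls remained in exponential growth. Any exclusions will be decided before incorporation values are examined.

**Primary analysis.** We will subtract assay background and divide incorporation by the number of live cells. For each day, we will calculate the log ratio of induced to control values. The mean log ratio and its 95% t interval will be back-transformed to a fold change. Independent inductions are the replicates, and repeated readings of one lysate will be averaged.

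**Interpretation.** An interval wholly below one will indicate reduced incorporation per cell at 12 hours of knockdown.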